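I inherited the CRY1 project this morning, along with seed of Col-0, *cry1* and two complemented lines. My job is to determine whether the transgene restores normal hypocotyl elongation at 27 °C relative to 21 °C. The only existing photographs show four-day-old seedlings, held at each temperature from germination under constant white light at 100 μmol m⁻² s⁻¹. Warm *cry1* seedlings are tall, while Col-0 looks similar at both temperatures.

I need a responsive wild type before defining normal, which means setting brightness, timing and photoperiod jointly. CRY1 restrains seedlings this young at 100. Keeping constant light, I can drop to about 10, or stay at 100 and precede four treatment days with four cool days. Short days could also permit strong elongation without dimming.

I'll use cool pre-growth. There, *cry1* should show a smaller percent increase than Col-0, so rescue would raise its response, whereas in those photographed conditions rescue would lower it. Evidence for this switch is narrow, so I'll confirm it first.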